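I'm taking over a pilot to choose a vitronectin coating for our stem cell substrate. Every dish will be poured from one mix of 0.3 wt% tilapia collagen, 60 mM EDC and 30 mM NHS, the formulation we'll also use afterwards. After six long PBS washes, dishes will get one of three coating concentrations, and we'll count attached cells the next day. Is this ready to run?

Leftover EDC could harm cells, but the six washes deal with that.

What catches my eye is the stock proportion between two reagents. Such defaults can fail when someone turns the dose up or down and expects a property to follow. With this collagen, an NHS:EDC ratio of 0.5 makes stiffness nonlinear in EDC, for reasons unknown, so a stiffness series calls for 0.1.

For that to hurt, however, there must be a series to space or a modulus to hit. We have neither. All the dishes share one formulation, the very one that the chosen coating has to work on, and only vitronectin varies.

It can run as written. I'll mix cold, pour promptly, let the gels set overnight and wash them. Then I'll allocate dishes to coatings at random, seed equal numbers of cells and count.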